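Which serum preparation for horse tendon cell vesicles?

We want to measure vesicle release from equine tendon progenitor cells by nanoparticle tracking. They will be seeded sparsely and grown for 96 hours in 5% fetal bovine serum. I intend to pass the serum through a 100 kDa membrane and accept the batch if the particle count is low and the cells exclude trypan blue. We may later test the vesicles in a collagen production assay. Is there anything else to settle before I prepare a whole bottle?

Best answer: Find out whether the cells multiply normally, because a batch can pass both your tests and still slow growth. That membrane holds back close to 90% of serum protein. Human adipose stem cells do poorly in 5% filtrate and yield fewer particles. Doubling the serum is an unreliable fix, as cord stem cells slow down even at 10% while remaining normally viable.

I would try polyethylene glycol (PEG). It takes out around 95% of serum particles, much as the filter does, but leaves roughly fourfold more protein. It preserves human adipose stem cell growth. Whether horse tendon cells will do equally well is something a pilot should tell you.

1. Combine 100 mL of serum with 25 mL of 50% w/v PEG 6000 to reach 10% PEG.
2. Refrigerate at 4°C overnight, then centrifuge for half an hour at 1,500 × g.
3. Discard the pellet, sterile-filter the liquid and use it at 5%. That amounts to 4% original serum and at most 0.5% PEG, so adjust your comparison media for the dilution.
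4. Seed equal numbers of cells in untreated, membrane-filtered and PEG-treated serum from one lot. Count the cells at 96 hours.
5. Track particles in each conditioned medium and in the same medium incubated without cells, to see how much the cultures add above background.
6. Give the collagen assay a PEG-only control. Leftover polymer might influence how vesicles form, what they carry or how they are taken up.

Repeat the pilot whenever the lot changes. If growth suffers or PEG alone shifts collagen production, dilute serum to 25% and spin it at 120,000 × g for 18 hours, accepting about four times the particle background. If both checks pass, treat the rest of your bottle with PEG.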